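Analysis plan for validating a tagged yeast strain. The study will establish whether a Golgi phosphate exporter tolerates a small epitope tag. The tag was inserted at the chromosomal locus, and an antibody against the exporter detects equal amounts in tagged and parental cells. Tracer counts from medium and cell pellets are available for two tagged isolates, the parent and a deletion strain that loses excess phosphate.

Fractional efflux will be calculated as medium counts over the sum of medium and pellet counts, with independent cultures as replicates.

High efflux is ambiguous when a Golgi exporter is heavily overproduced, because active protein may stray to the cell surface. Here the tagged gene occupies its own locus and yields normal protein amounts, so the standard interpretation applies without additional strains.

Each isolate will be compared with both controls, with confidence intervals. Parental efflux will indicate a tolerated tag, deletion-like efflux a loss of function, and intermediate efflux partial function.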